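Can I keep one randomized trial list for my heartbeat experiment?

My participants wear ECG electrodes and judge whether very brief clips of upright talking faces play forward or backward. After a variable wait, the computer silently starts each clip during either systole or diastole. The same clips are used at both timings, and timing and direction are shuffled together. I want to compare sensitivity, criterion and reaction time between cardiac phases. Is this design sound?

Your second factor changes nothing in the picture. The same upright face appears at either phase, and nothing announces which phase was chosen.

That matters because shuffling can mislead when an obvious manipulation also makes the clip look normal or strange. If you were flipping faces over, people might link upright with "forward" and be slowed by the changes, and I would suggest counterbalanced blocks. Cardiac timing is inconspicuous and has no natural correspondence with either key. Keep your randomized list, which also spreads fatigue and practice across phases.

Use equal numbers of forward and backward clips at each phase, and take responses after the clip ends. For each person and phase, get the proportion of "forward" answers to forward clips (H) and backward clips (F). Apply the inverse cumulative normal, z, to obtain d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. Then run paired comparisons on d′, c and mean log reaction time. Check each c against zero too, with negative values meaning that people favor "forward".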